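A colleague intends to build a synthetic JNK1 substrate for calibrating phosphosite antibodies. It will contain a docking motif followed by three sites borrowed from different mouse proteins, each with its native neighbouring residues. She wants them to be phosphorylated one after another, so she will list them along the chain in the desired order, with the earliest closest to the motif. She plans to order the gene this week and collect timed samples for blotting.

Her layout assumes that proximity sets timing. With purified c-JUN, JNK1 follows local sequence more than distance, so her last site could come first. This is unproven for synthetic substrates, and different labs reach different conclusions. She should also order a version with the first and last segments swapped whole, keeping everything downstream, since upstream c-JUN sites react poorly. She should then time both by NMR. If the ranking moves with the segments, she should choose segments by speed. If it stays put, she should tune spacing, and if it partly moves, she should adjust both.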